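To add copies to a row of repeated genes, yeast geneticists nick the DNA at both ends and let repair lengthen it. Two efficient nicks can add fewer copies than an efficient nick with a moderate partner, possibly because simultaneous breaks defeat repair. A necessary step can be driven past its most productive level.

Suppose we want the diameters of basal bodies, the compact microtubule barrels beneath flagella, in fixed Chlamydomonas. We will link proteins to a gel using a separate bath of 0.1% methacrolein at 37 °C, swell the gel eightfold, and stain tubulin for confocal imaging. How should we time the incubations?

The bath is a treatment we could prolong for safety, yet extra treatment can undermine the final product.

| Role | Yeast | Alga |
|---|---|---|
| Necessary step | Nicking | Anchoring |
| Tempting excess | Two strong nicks | A long bath |
| Output at risk | Added copies | Local expansion |

The mechanisms differ, but the pattern suggests that barrels could swell less than the gel and be reported too narrow.

For centrioles in cultured cells, this anchoring works best at 7–10 minutes. They come out about 15% smaller after 20 minutes and a third smaller after three hours, probably through overfixation. In algae this remains a suspicion, so compare 3, 7, 10 and 20 minutes, washing promptly in PBS. Measure about 20 end-on barrels each, divide by an independently established native diameter, and choose the time whose ratio matches the gel's expansion.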